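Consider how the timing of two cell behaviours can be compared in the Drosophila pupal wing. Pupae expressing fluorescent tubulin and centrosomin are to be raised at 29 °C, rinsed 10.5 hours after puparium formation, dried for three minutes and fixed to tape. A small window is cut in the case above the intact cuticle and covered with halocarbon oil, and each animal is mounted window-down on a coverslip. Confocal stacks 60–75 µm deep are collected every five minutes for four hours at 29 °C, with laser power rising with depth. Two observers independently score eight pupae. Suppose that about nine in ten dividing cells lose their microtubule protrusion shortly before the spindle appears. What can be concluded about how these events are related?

In most dividing cells, loss of the microtubule protrusion precedes spindle formation and is closely coupled to it in time. This fits a reorganisation of the microtubules as the cell enters mitosis.

The order can be read directly because both events are followed in the same cell. Tubulin shows the protrusion and the spindle, while centrosomin marks the centrosomes that become its poles. Independent scoring by two observers across eight pupae makes it unlikely that the pattern belongs to one reader or one animal. Stacks taken five minutes apart establish the order whenever the events fall in different frames, and give the interval to about that precision.

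Could the preparation have produced this behaviour? It would have to injure the cells enough to change the sequence of events while still letting them divide. The window removes only the outer case, leaving the cuticle intact, and halocarbon oil limits drying while letting oxygen through. Scanning is intermittent, and the extra power at depth largely compensates for light lost in the tissue. Significant light damage would tend to stall mitosis or cause retraction regardless of division, whereas these cells lose their protrusions just before building their own spindles. Injury is therefore a poor explanation for the pattern.

The result establishes a usual sequence, with protrusion loss first and spindle assembly shortly afterwards. Whether the first is required for the second is a separate question that timing does not address.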